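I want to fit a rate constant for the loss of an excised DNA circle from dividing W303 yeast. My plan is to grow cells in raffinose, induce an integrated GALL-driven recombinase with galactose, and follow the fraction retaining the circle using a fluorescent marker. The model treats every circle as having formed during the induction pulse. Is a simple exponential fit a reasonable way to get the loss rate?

Replace GALL with single-copy, full-length GAL1 before collecting data. Despite being about 50-fold weaker when induced, GALL leaks more in raffinose, so circles could form early and violate your model's starting assumption. Maintain the strain on glucose, using raffinose only to prepare for induction. A dark destabilized reporter won't establish silence, and even a stable one can miss rare excisions. Count recombined cells after preculture and in an uninduced endpoint control. If they're too common, try shortening the preculture first. Once they're rare, fit your exponential to the post-pulse decline.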